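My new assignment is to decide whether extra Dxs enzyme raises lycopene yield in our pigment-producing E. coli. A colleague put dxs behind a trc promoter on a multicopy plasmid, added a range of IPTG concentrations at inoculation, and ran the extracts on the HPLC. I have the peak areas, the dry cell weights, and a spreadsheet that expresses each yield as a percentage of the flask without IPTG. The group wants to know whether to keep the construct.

A trc promoter on a multicopy plasmid expresses appreciably without IPTG. Dxs is also dose-sensitive, since a modest increase can feed the pathway while a large one burdens the cell. The flask labeled 100% may therefore already contain most of the benefit, and the spreadsheet could make a useful construct look harmful.

I need the same producer strain carrying empty vector. I will grow it beside the dxs strain with identical medium and antibiotics at every IPTG concentration, including none. Because timing can change the outcome, I will induce separate flasks at inoculation and in mid-exponential growth.

Over three independent runs, I will compare lycopene per gram of dry cells between strains under each treatment, using run as a block and adjusting for multiple tests. Then I will plot yield against dxs transcript, with the uninduced strain as a possible low dose. If that strain beats empty vector, and a fresh transformant agrees, the construct is worth keeping even if IPTG adds nothing.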